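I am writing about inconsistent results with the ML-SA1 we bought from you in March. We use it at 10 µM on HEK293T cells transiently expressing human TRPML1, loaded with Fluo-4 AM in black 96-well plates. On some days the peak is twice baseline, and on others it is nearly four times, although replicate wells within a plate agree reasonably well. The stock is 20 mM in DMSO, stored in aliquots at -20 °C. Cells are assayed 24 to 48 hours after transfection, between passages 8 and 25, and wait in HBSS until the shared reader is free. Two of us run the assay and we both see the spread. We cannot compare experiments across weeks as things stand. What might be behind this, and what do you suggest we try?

The likeliest cause is day-to-day variation in TRPML1 expression. Agreement within plates points to something affecting each batch of cells, and expression can change considerably between 24 and 48 hours. Fix the interval at, say, 24 hours, use one plasmid preparation and a counted seeding density, and keep within about ten passages. Transfecting in bulk before plating and tracking a red fluorescent marker will help.

Next is the wait in HBSS, during which Fluo-4 leaks and background rises, shrinking the fold response. Leave cells in medium until your reader slot is certain, load for 30 to 45 minutes, wash, and read after a fixed 20 minutes at a consistent temperature. Adding 2.5 mM probenecid reduces leakage.

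The compound is less likely, as degradation would give a steady decline, but ML-SA1 can precipitate on dilution. Warm and vortex a single-use aliquot, then dilute it just before use.

To distinguish these, test 24 and 48 hour transfections on the same day, each read promptly and after your longest usual wait. Finish with 5 µM ionomycin in calcium-containing buffer. If both responses fall, suspect dye handling, whereas a change in ML-SA1 alone suggests expression.

For comparisons across weeks, subtract background and normalise to an ML-SA1 reference on each plate. If the spread persists, compare a fresh stock side by side and consider a stable inducible line.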